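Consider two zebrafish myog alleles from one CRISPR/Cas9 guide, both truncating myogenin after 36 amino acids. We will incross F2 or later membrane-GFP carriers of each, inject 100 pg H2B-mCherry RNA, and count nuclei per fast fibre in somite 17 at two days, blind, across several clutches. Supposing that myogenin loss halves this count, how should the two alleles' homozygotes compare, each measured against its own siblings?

If this comparison misled despite blind counting and sibling controls, the cause would have to travel with the myog genotype. An off-target mutation is one candidate, and because both alleles came from one guide, their agreement would not entirely exclude it. However, an unlinked mutation would segregate independently and affect mutants and siblings alike. To distort the comparison, it would have to be cut efficiently, lie near myog, survive the intervening generations and itself affect fusion. That combination is unlikely, and a difference between alleles would also require it to be present in only one line.

Another possibility invisible to the controls is that one allele retains function or provokes more compensation through transcript decay. Yet both stop at the same position, upstream of the basic helix-loop-helix domain. Neither truncated product can dimerise or bind DNA, and both transcripts should offer much the same opportunities for decay or downstream reinitiation. Substantial rescue of only one would need a difference for which there is no evidence here.

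The two sets of homozygotes should therefore look alike, each having about half as many nuclei per fast fibre as its own siblings. If siblings average roughly three, for example, mutants of either allele should average roughly 1.5, with many mononucleate fibres. Absolute counts may vary somewhat between clutches, but the two mutant-to-sibling ratios should agree within sampling error.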